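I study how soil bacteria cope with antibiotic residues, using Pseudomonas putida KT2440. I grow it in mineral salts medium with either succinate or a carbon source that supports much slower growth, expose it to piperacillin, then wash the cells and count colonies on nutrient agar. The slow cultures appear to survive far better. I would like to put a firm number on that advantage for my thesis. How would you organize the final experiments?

First find out whether your agar recovers survivors equally well from both cultures. Piperacillin is a β-lactam, and cells with injured walls can fail on rich plates even though they would regrow in their treatment medium. With ampicillin and E. coli, plates can miss all but a few percent of fast-grown survivors while finding nearly all slow-grown ones. A modest advantage then looks enormous. The evidence is thin beyond that setting, so measure the loss in your organism as follows.

1. Sample each culture before and after exposure. Wash the cells and return them to the sampled volume in antibiotic-free mineral medium with their own carbon source.
2. Using that medium throughout, carry 50 µL into 450 µL along a row of wells until the last ones should receive no cells, and discard 50 µL from the final well. Three rows are the minimum and give roughly fivefold uncertainty each way, so use more rows and several independent cultures.
3. Spread the same suspensions on your usual agar.
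4. Keep the wells humidified at the growth temperature until the number of turbid ones stops rising. Budget for lag and about 28 doublings, since reading early would undercount the slow culture.
5. Estimate the most probable number, λ per mL, from Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Each dilution has pᵢ turbid wells out of nᵢ, with vᵢ mL of original sample per well, beginning at 0.045 mL.
6. Divide treated λ by pretreatment λ, then divide slow-culture survival by fast-culture survival.
7. Compare λ with colony-forming units per mL for each carbon source. They should agree before exposure. If they diverge unequally afterward, report the advantage from step 6. If both still agree, your plates are suitable.

If possible, confirm regrowth by microscopy after washout. Any remaining advantage does not by itself show that the survivors were dormant.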